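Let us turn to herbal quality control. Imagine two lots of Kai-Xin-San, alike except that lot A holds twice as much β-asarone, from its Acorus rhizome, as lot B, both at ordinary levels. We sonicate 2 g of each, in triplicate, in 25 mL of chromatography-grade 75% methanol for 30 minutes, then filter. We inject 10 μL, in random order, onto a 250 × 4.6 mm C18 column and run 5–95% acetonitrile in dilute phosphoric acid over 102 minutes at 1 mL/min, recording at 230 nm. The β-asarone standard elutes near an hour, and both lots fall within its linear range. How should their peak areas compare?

Peak area is proportional to the mass injected, provided that the response is linear and the peak belongs to the analyte. The lots share the same sample mass, extraction volume and injection volume. β-Asarone dissolves readily in 75% methanol, so at ordinary levels the same fraction should be extracted from each. What remains is whether anything else adds to its signal.

The extraction solvent is one candidate, since methanol or its impurities could give ultraviolet signals. However, methanol absorbs very little at 230 nm and is barely retained. A 250 × 4.6 mm column holds roughly 2.5 mL of mobile phase, so the solvent disturbance appears at about three minutes, nearly an hour before β-asarone. Retained impurities in 10 μL of chromatography-grade solvent should amount to traces, against roughly micrograms of a strongly absorbing analyte. To reduce the ratio from 2 to even 1.8, an impurity would have to coelute and contribute a quarter of lot B's true area. That is implausible here, and an extraction blank would reveal it. Gradual baseline drift from the gradient is handled by normal integration.

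A neighbouring herbal constituent, particularly α-asarone, is the other candidate. Any constant overlapping signal would pull the ratio towards one, and it would again need to be about a quarter of lot B's peak to give 1.8. The two isomers normally separate on a long C18 column with a shallow gradient such as this one, which rises by less than 1% acetonitrile per minute. β-Asarone is also usually the dominant isomer in Acorus, so substantial interference is unlikely.

Lot A should therefore give a β-asarone peak with about twice the area of lot B's, at the same retention time near one hour. Peaks from the constituents that the lots share equally should be essentially unchanged.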